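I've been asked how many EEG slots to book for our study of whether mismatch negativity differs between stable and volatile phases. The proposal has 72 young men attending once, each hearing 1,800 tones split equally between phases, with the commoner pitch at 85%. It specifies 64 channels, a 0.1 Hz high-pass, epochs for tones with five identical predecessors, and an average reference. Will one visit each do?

I can't answer from the number of tones played. I need the number that survive selection, because our target is a difference between two differences. Each of its four averages contributes error, and a sample that shows a large effect beautifully may barely resolve a modest change in it.

For one person, the standard error is σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄), about twice that of the overall mismatch. Our gentle filter leaves drift, which raises σ. Treating the tones as independent, I get roughly 900 × 0.85⁵ × 0.15, or 60 deviants per phase, before losing any to blinks. That sounded respectable at first, but it's marginal for this contrast. We could fill all 72 slots, see an unmistakable mismatch, and wrongly report that context leaves it alone.

Asking for just two identical predecessors gives about 115 deviants per phase. That buys nearly the trial count of a second visit without any extra recording.

So I'll provisionally book one visit each, on condition that we amend the analysis. The primary rule will be at least two identical preceding tones in both phases, with each run's third tone as the standard. Five becomes a prespecified sensitivity analysis, compared by effect size and confidence interval. Before confirming the bookings, I'll count all four cells in the actual stimulus files, allow for rejection, and base the power calculation on the two-tone counts.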